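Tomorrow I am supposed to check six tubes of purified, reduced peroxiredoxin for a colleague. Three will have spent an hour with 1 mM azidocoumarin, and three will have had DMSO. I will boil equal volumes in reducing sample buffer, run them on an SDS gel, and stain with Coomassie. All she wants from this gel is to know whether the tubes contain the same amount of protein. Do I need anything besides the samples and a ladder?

A Coomassie band forms when stain binds along the protein chains gathered at one position in the gel, so its intensity mainly reflects how much protein is there. Reducing sample buffer collapses disulfide-linked forms into the monomer band.

The azidocoumarin does make me pause. At millimolar levels it modifies a reduced bacterial peroxiredoxin within an hour, without click reagents, giving an adduct assigned as reagent addition minus N₂ and a species 32 Da below the parent. If I were assigning intact masses, I would search for both. If I were interpreting dye attachment, I would want an azide-free control.

But she is asking only about the amount of protein. Adding a few hundred daltons, or removing 32, does not change how many chains go into a lane, and the modified chains will run at essentially the same position as the rest. Her question has the same answer whether the dye reacts or not.

I will load equal volumes within the stain's linear range and compare the background-subtracted band intensities. The six samples and a ladder are all I will run.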